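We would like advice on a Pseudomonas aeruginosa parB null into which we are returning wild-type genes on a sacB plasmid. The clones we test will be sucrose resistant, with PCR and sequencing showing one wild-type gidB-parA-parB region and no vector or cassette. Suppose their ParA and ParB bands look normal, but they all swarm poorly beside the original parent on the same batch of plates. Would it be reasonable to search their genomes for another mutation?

Normal bulk protein levels do not prove function, so the decision rests on the state of the locus and on the phenotype. A genome search would be premature if your clones still held the integrated plasmid. That arrangement can leave motility and segregation defective despite a normal blot, on the evidence of one unquantified observation.

Your clones, however, will have a single wild-type region with no vector or cassette. They are verified revertants, and restoring the locus corrects the swarming defect caused by the parB null. A defect that persists points elsewhere, so your plan is reasonable.

Sequence the original parent, the null stock and a few of the restored clones. Call variants against your own parent, since laboratory stocks can differ from the published reference. Changes shared by the null and all the poor swarmers, but absent from the parent, are the first candidates. Confirm them by PCR and sequencing, and test each before calling it the cause. Go ahead with the genome search.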